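Serum heat inactivation and the forms of Wnt3a in conditioned medium

Preheating fetal bovine serum at 56 °C reduces how much GFP-tagged mouse Wnt3a from L cells is bound to the serum carrier afamin, while high-molecular-weight (HMW) assemblies increase slightly. Even with unheated serum, expect only about a third of the signal in the afamin complex and about half in HMW assemblies.

The complex declines because heated serum supplies too little functional afamin. Heat may damage afamin directly, but that has not been shown. If you need afamin-bound Wnt3a, culture with unheated serum or add purified human afamin to the culture medium, titrating the dose. This gives more complex, with no established gain in signaling.

Fluorescence-detected analytical ultracentrifugation is a workable way to distinguish the forms. Grow cells in FluoroBrite DMEM with 8% serum, then run the medium without detergent or concentration at 42,000 rpm and 20 °C. Fit a c(s) distribution and correct it using the measured viscosity η and density ρ: s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here v̄ is partial specific volume and w denotes water at 20 °C.

With GFP-tagged Wnt3a, the afamin complex sediments near 7.0 S, and HMW assemblies start near 9.6 S. Compare their areas as fractions of the total. Run medium from nonexpressing cells too, because a background peak near 4.2 S is easily mistaken for monomer.

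Do not dismiss HMW material as inactive aggregate. Size-separated HMW fractions still signal, and depleting afamin shifts Wnt3a toward these forms without detectably changing signaling per unit of GFP fluorescence. Co-culture with cells secreting the Frizzled8 cysteine-rich domain or sFRP2 reduces HMW material and yields smaller complexes, though sFRP2 leaves most of it. These proteins might dismantle assemblies or capture new Wnt3a before it assembles, so do not count on them to dissociate material in harvested medium.

Nonlipidated Drosophila WntD is monomeric and unaffected by afamin depletion, so it needs no such precaution. The heating effect is not established for untagged Wnt3a, other lipidated Wnts, or particular heating times, including the routine 30 minutes. Activity in medium made with heated serum is also untested, so compare reporter activity per amount of Wnt3a before switching serum for signaling alone.

To check your protocol, heat half of one serum lot, condition media in parallel, and compare the 7.0 S fractions. If the complex holds, keep your protocol. If it falls and you need that form, use unheated or supplemented serum. If you cannot run the comparison, choose unheated serum whenever afamin-bound Wnt3a matters.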